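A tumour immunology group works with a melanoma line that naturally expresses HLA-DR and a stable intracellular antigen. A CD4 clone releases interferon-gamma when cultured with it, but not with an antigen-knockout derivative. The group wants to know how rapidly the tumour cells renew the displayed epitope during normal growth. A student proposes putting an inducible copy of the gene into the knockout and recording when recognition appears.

**1. What would the student's experiment miss?**

It would not separate renewal from antigen accumulation. Class II can draw slowly on stored protein, so starting from none may add days. The group should clear epitopes from the original line and time their return.

**2. How can class II epitopes be cleared from living cells?**

Try 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice, which is far longer than a conventional class I wash. Neutralise, wash and reculture. Fix samples straight away and at intervals over several days to prevent recovery during the T cell assay. Using non-saturating conditions, calculate (treated − knockout)/(untreated − knockout) at each time.

**3. What must be established before trusting the curve?**

The treatment can work in B-lymphoblastoid cells, but that does not guarantee success in melanoma. Recognition must begin near zero, cells must survive treatment and reculture, and treated cells given peptide must stimulate the clone. If substantial recognition remains, adjust the exposure. Surviving class II recognition should not be dismissed as inevitable.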